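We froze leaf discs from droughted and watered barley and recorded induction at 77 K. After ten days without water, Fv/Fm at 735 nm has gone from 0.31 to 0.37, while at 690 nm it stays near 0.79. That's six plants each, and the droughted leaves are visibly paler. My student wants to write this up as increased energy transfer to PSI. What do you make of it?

I wouldn't claim increased transfer yet. Dividing far-red by red Fv/Fm suggests that the PSII-derived share of 735 nm emission rose from 39% to 47%, but that share also rises if PSI's own fluorescence falls. With paler leaves, that's my first suspicion.

If the difference holds across plants, check these:

- Loss of PSI or its antenna would lower the constant far-red background. Compare maximum P700 signals, or blot for PsaA and Lhca against a PSII subunit.
- Lower chlorophyll changes reabsorption and sampling depth. Repeat with dilute thylakoids matched at about 5 µg chlorophyll/mL.
- PSII's own emission tail mimics transfer. Measure Fv/Fm from 730 to 780 nm and compare treatments at the minimum, probably near 750 nm, where contamination is lowest but not zero.
- Real spillover should shorten the 77 K PSII lifetime at Fm, with matching delayed PSI emission.

For now, your student can report "an increased relative PSII contribution to 735 nm fluorescence", alongside chlorophyll content and a/b ratios.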